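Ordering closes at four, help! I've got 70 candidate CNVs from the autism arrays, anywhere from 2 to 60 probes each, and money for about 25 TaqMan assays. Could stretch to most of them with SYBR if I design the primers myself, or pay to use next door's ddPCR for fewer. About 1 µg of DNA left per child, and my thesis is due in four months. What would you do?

I'd order TaqMan today for your best 20 or so candidates and keep the remaining money for replacements. With four months left, you need a solid set of confirmed variants, and optimising dozens of SYBR assays would eat your writing time.

To choose quickly, drop calls that are common in the Database of Genomic Variants or come from noisy arrays. Favour rare exonic events, especially apparently de novo ones or those in autism genes. Glance at the plots and spend most assays on calls that stand clear of their neighbours, even with only two or three probes, since long, shallow calls are often artefacts (occasionally mosaics). On Agilent CGH, a rough guide is a third of the probes reaching a log2 ratio of +0.5 or -0.8. Large, obvious calls only need an assay if your conclusions rest on them.

Pick predesigned assays near the middle of each call, outside segmental duplications, and check that the genome builds match. Remember to add the RNase P reference assay and master mix to the order.

Four replicates at 20 ng use 80 ng per locus, so you have enough DNA if you test each child only for their own calls. Include two or three normal controls, plus parents where available.

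Save ddPCR for ambiguous results, particularly duplications, where it separates three copies from two more cleanly. SYBR is better only if your thesis needs a validation rate across the whole list, or a key locus has no predesigned assay.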